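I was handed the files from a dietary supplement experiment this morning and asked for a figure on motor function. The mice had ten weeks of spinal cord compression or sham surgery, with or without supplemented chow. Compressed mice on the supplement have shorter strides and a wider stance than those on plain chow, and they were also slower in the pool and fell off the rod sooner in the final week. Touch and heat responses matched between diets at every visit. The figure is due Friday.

Can I take these strides at face value? They would mislead me if the supplement made mice more sensitive to pain, because an able animal protecting its paws can leave the same prints as a weak one. Here, though, sensitivity was alike on both diets throughout, and the endpoint performance runs in the same direction as gait. Nothing suggests that extra guarding separates the groups. I'll plot stride length and stance width against each diet's shams, run the usual group comparison, and describe the supplemented mice as having the greater motor deficit.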